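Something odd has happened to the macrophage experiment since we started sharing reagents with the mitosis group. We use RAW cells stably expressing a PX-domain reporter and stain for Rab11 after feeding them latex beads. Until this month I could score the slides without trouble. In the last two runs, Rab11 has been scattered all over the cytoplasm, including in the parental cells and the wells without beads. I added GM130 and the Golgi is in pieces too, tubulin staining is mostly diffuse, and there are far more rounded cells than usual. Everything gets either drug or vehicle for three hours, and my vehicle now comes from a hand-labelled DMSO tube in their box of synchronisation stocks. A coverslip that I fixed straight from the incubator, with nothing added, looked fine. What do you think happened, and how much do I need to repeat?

My bet is that the tube contains nocodazole, either as a mislabelled stock or as contamination. Microtubule loss explains the diffuse tubulin, fragmented Golgi and scattered Rab11, with rounding from cytoskeletal collapse and some mitotic arrest. Your normal untreated coverslip points to something you added, and the parental cells clear the reporter.

Set the tube aside and ask the mitosis group about it. Then treat parental cells for three hours and stain for tubulin and GM130, comparing:

- No addition, with the same handling and medium change.
- Fresh DMSO at your usual concentration.
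- The suspect DMSO at that concentration.
- Nocodazole at 10 µM as a positive control.

If only the last two match your bad runs, the tube is responsible. Recovery an hour or two after washout would also fit nocodazole. If fresh DMSO does it too, check the dilution, aiming for 0.1%. If the mock treatment does it, check shared medium and cold exposure.

Repeat both runs in full, because the vehicle controls are invalid and microtubule loss affects phagosome maturation. Remake any drug stocks or dilutions prepared with that DMSO, which is likely if the drug wells were affected too. Runs from before you used the tube can stand, and there is no reason to rederive the line.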